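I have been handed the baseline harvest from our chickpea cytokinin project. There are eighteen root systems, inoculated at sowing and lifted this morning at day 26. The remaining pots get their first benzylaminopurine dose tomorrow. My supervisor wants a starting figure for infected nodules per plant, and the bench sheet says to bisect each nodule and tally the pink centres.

I need to decide whether pink means what it usually means on these roots. The exception I know concerns chickpeas grown with added cytokinin. After three to four weeks at roughly 5 to 10 micromolar benzylaminopurine, they can carry pseudonodules with pink centres and peripheral vascular bundles despite containing no rhizobia. On such roots I would have to look for infected cells in stained sections, even in the pinkest specimens.

But dosing starts tomorrow, and these eighteen plants are already out of their pots. They have never been given the hormone, so it cannot have induced anything on them. Ordinary colour scoring applies, and I have no reason to book the vibratome today.

I will follow the bench sheet, washing each root system, cutting its nodules through the middle and recording the number with pink interiors. Pale and decayed nodules will get their own columns. My supervisor will receive the counts for each plant, their mean and spread, and a line saying that they were scored by colour before treatment.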